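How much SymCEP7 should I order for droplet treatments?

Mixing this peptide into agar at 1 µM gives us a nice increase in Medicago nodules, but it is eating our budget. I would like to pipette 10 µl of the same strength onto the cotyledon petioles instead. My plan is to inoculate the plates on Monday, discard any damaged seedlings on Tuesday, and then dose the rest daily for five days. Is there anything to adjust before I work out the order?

Dilute to 10 nM and begin on Monday, at inoculation. Your root concentration reduces and delays nodulation on petioles, probably because the root's endodermal barrier no longer restricts entry. Shoot promotion runs from 10 pM to 10 nM and is already undetectable at 100 nM. Confirm this on your plates by comparing water with each tenfold dilution between 1 µM and 1 pM. Shoots don't need the roughly 48-hour pretreatment that roots do, but Tuesday is probably too late. The timing evidence is thin, so add a Tuesday group to check.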